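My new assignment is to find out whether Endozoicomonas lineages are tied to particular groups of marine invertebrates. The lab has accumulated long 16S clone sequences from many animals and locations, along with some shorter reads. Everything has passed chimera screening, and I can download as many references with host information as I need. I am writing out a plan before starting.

The decision that matters most comes before any tree. These bacteria can carry divergent 16S copies, and a clone represents only one. Mixing them could split a single symbiont into several clades and either manufacture or mask specificity. Neither chimera screening nor bootstrapping catches that.

I'll align our sequences and references of at least 1,400 bases with individual copies from complete genomes or cloned isolates. There is no established identity cutoff, so I need blocks of differences that separate copies within strains and recur across strains. With those I'll type everything, downloads included, leaving out ambiguous cases.

I'll keep the type commonest among references, which could cost about a third of the sequences. I'll count losses by host and run any other substantial type separately.

Next I'll realign in MAFFT Q-INS-i with Hahella and Zooshikella as outgroups. I need maximum-likelihood and parsimony trees with 1,000 bootstraps each, plus a Bayesian tree checked for convergence. GTR with gamma rates will serve for the model-based methods.

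For each pair of fully resolved trees with n tips, I'll divide the number of splits found in only one tree by 2(n − 3). This relative Robinson–Foulds distance can reach about two-thirds despite filtering. I'll therefore interpret only the strict consensus, preferring clades that span individuals, sites and studies.

Short reads come last. I'll remove other types, flag reads missing the diagnostic positions, and use a naive Bayesian classifier trained on my clades at 80% confidence. Unassigned reads may just be uninformative.

How much error pooling causes is poorly known, so I'll mark type and host on an unfiltered tree and see whether one strain's copies separate. Even agreeing methods can share a bias. I'll limit my claims to broad host groups, since closely related hosts may require genomes.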